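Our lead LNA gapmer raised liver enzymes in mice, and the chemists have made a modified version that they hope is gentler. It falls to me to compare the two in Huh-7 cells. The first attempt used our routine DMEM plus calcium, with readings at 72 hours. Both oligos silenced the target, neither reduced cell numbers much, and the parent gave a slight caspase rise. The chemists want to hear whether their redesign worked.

If the parent looks nearly harmless, this assay can't show an improvement. The likely culprit is glucose, which lets hepatoma cells compensate for injured mitochondria. I'll force respiration by using glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂, then titrate both oligos and a tolerated control, sampling from day two through day five. Against healthy untreated cells in that medium, the parent should show much plainer killing and caspase activity. Few gapmers have been examined this way, so I need to see that happen before crediting the redesign.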